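Half an hour after a mouse receives the antioxidant tempol, a marker of protein damage in its inflamed skin is reduced. By the next day it is back, possibly because inflammation replaces the damaged proteins once the drug clears. Skin collected then suggests that the drug did nothing.

Similarly, deleting a gene that mouse sperm precursors need can remove its protein within days. The deficient cells then die, leaving mostly cells that escaped deletion, so a late sample suggests that deletion worked poorly. In both cases, later events erase the evidence.

Exercise

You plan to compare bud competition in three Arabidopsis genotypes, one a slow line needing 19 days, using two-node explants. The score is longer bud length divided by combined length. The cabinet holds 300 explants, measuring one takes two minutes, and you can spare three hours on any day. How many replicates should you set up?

Solution

The number depends on how often you must look, since a long wait can conceal an early difference. Dominance, like the lowered marker or the deficient cells, can disappear: in some genotypes the leading branch stops and the suppressed bud catches up. Filling the cabinet and measuring once could therefore give a precise underestimate of competition.

Two long branches show weak competition only if they elongated together, so budget for measuring both buds daily. Three hours allows 90 explants, or at most 30 per genotype. Include weekends, for 10–12 days in ordinary lines and all 19 in the slow one. Plot each explant's top length against its bottom length, day by day, and count diagonal paths (simultaneous growth) separately from those that follow an axis and then turn (sequential growth).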